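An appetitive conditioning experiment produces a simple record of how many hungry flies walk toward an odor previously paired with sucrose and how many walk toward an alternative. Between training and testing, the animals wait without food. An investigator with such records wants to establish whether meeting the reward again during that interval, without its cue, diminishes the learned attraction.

Most people would first rerun the sugar step in the T-maze with the odors off. To see why that fails, follow how the score arises.

If a fraction p chooses the rewarded odor, the index is p − (1 − p), or 2p − 1. Averaging reciprocally trained groups removes innate preference. What remains reflects expressed memory, handling and hunger.

Subtracting the treated index from that of identically handled controls removes handling, but reveals a memory change only if the exposure causes one. Sucrose in the maze does not, nor does sucrose with a novel odor. Sucrose in housing-type agar vials does, whether training occurred in a maze or a vial.

The design follows from this. Three hours after training, place flies for five minutes in odor-free housing vials lined with dried sucrose paper or plain paper. Rest them on agar and test three hours later, using ten or more replicates each. An ordinary-food group whose score stays high addresses hunger.

The remaining difference measures diminished memory expression. The vial's role is unexplained and rests on limited evidence, so compare other enclosures directly with it.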